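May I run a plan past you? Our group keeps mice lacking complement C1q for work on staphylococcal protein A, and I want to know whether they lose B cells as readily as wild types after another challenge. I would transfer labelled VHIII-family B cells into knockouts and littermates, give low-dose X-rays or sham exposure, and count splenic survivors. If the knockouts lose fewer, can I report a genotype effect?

Comparing genotypes directly is standard, but it can mislead when the depleting agent works through host antibodies. Protein A does, and human polyclonal IgG restores its weak effect in C1q-deficient mice to normal. Your challenge is radiation, which damages cells without any antibody partner, so that concern does not apply.

Randomise mice within each genotype to X-rays or sham. Calculate each irradiated animal's depletion as 1 − (its recovery / mean sham recovery for its genotype). Compare the groups, and report the genotype effect with its confidence interval.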